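A hasty reader, seeing few fluorescent cells after lipid delivery of a reporter gene, might blame a weak construct. In sensitive lines, however, delivery itself sets off programmed cell death. The casualties float away, so inspecting the attached cells misses them.

Likewise, drugs that halt ribosomes are used to hold their partner proteins in place for detection. Harsh treatment can instead lower the signal, probably because cells respond by ceasing to start new proteins. Both procedures provoke the cells they are meant to reveal.

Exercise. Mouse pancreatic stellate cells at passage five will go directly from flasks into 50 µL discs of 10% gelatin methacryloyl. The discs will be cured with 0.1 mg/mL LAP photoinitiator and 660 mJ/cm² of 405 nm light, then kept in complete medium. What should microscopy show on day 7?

Solution. The cells sit through a chemical reaction before assessment, and such exposure can depress survival and function. Curing takes the place of the lipid or drug, and poor spreading that of the weak signal. Expect mostly round cells, easily misread as quiescent.

Many will be dead. These particular cells are vulnerable to LAP and light together, even at mild doses, probably through radicals. Before harvest, give them 5 mM N-acetylcysteine for two hours at 37 °C, then wash three times with PBS so that the gel still sets. Protection is partial, but networks should form within the week. Stain for viability before interpreting any remaining round cells.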